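Filter de novo peptides strictly before searching for isotope labels

Protein stable isotope probing without a matching metagenome can use a database of de novo peptide predictions. It seems safest to keep most predictions and let false discovery control remove the errors. Yet with Casanovo 3.5, MS-GF+ and MetaProSIP, a stricter cutoff finds more labeled peptides from the expected organisms.

Unfiltered Casanovo output from pure Escherichia coli holds about ten non-reference peptides per reference peptide, and raising the cutoff removes mostly non-reference ones. In a mock community containing carbon-13-labeled E. coli, same-mass variants in a permissive database outscore reference peptides and take their spectra. Removing the variants returns those spectra to the E. coli sequences. A spectrum can count as labeled either way, so what improves is the sequence credited with the label. The variants are probably sequencing errors, though that isn't proven.

Keep only Casanovo predictions scoring above 0.99, then search at a 1% spectrum-level false discovery rate. Compared with 0.95 in such a mock community, expect some losses but a net gain of about a tenth in labeled reference-matching peptides. Discarding a variant after the search cannot restore the displaced peptide if only top matches were kept, and recovery by rescoring isn't established.

The 0.99 cutoff also beats looser ones for labeled peptides in a defined human gut community grown with oxygen-18 or deuterated water, although whether competition or smaller database size explains that gain isn't established. Start at 0.99 in similar systems, but don't assume it is best for diverse natural communities, poorer spectra or other software.

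In those settings, search a few replicates at a strict and a looser cutoff, and count labeled peptides that match known proteins in at least two samples. Repeat the search itself, because counting earlier hits that survive the stricter cutoff misses reassigned spectra. Relax the cutoff if losses exceed gains.

De novo sequencing fails on peptides containing 25–99% carbon-13, so build the database from material with at most 5%. The strict database finds about as many labeled peptides as a genome-derived one. Its unlabeled coverage ranges from about a fifth lower, against an anammox enrichment's own genome, to nearly a third higher, against proteomes of gut isolates' relatives. Each finds peptides the other misses, so still use a matching genome-derived database when you have one.

When the goal is to identify labeled peptides from a Casanovo database, filter above 0.99 before you search.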